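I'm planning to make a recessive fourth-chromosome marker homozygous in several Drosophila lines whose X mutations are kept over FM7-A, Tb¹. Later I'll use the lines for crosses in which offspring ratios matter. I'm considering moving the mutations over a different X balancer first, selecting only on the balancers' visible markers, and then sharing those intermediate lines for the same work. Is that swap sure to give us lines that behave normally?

No. Changing balancers is the first thing to try, but selecting on their markers alone can leave part of the old one behind.

FM7-A, Tb¹ should be treated as an X;4 translocation. Its visible markers are on Ts(1), and its X tip and rDNA are on an unmarked fourth called Ts(4). Without the swap, balancer males homozygous for your marker die because they lack essential tip genes. After the swap, males no longer need Ts(4), but it can stay in the lines unnoticed, carrying extra X-tip genes and rDNA that masks bobbed alleles.

Here is how I would proceed.

1. If rebuilding every line is expensive, check your balancer, because it isn't established that all copies are affected. Mate balancer females to ci gvl ey sv males and backcross the balancer daughters to such males, preferably with another balancer in parallel.

2. Examine about 50 balancer sons. If around half show the recessive markers, you can keep your stock. If the markers appear in balancer sisters but never in those sons, assume the translocation and continue.

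3. Put each mutation over an intact balancer from a background that never carried Ts(4). Avoid derivatives of the old one.

4. Replace both fourth chromosomes by crossing in your marked fourth and selecting homozygotes. Budget a few generations.

5. Confirm in a small cross that balancer males showing the marker appear and breed. Count the sexes separately before scaling up.

6. If a line has to retain Ts(1) without Ts(4), introduce Dp(1;f)1187 (BDSC 3940). It restores male viability by supplying the tip, but adds a chromosome to track and leaves the balancer without rDNA. You would need to test yield, fertility and stability yourself, as none is established.

Go ahead with the swap, and share the lines only after their fourth chromosomes have been replaced.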